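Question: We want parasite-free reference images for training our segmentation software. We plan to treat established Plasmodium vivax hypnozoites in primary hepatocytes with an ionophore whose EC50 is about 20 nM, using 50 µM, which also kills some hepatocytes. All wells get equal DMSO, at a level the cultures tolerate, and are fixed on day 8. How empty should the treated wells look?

Best answer: Solvent is the usual worry with so much compound, but yours is matched and tolerated.

Look instead at how much you're asking of the cells that you treat. When a readout needs them to finish a job, a treatment that alters that job changes the reading by itself. Gut organoids from microbially colonized animals can glow brighter with calcein, as though they exported less dye, possibly because they make more of the enzymes that light it up.

Your cells' job appears to be disposal. A damaged hypnozoite stays visible until cleared, and clearance often fails at toxic doses, possibly because it needs host processes such as autophagy. Your "empty" images could teach the software to ignore real parasites.

Expect counts to fall with dose and then climb again as toxicity begins, so even a potent compound can look inactive. Retest yours at tenfold and hundredfold dilutions and below, counting host nuclei in every well. Include 200 nM nigericin as a control. Take reference images from the trough, at a dose with no nuclei loss, and inspect them for remaining parasites.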